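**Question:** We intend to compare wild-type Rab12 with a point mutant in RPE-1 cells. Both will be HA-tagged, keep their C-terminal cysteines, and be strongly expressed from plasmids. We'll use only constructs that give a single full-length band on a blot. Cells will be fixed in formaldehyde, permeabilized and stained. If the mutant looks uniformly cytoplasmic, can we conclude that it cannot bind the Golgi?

**Best answer:** Many readers will suspect tagged breakdown products, but your blot requirement addresses those.

The weak point is inferring that nothing is bound from an image that also contains everything unbound. Crosslinking keeps both populations, and a small local concentration is easily lost against a bright surround. A mutant that binds the Golgi but accumulates more in the cytosol could therefore look just like one that never binds. You would be assigning a targeting role to an innocent residue.

Even wild-type Rab12, overexpressed in HeLa and fixed directly, can have its Golgi pool concealed by its cytosolic pool, with either an N- or a C-terminal tag. Reports from different groups don't all agree, so find out whether this applies in RPE-1.

Prepare both constructs with and without extraction before fixing. To extract, wash unfixed cells twice in cold acetate buffer and treat with digitonin at 40 µg/mL for 5 minutes on ice. Follow with a wash, 5 minutes in 5× buffer, another wash, and fixative. Confirm that soluble GFP washes out and that a Golgi marker looks normal.

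If the mutant now appears at the Golgi, it can bind. If only wild type does, repeat with 1× buffer replacing the salt wash, which may strip a weak binder. Should the difference persist, report that the mutant lacks a detectable extraction-resistant Golgi pool.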